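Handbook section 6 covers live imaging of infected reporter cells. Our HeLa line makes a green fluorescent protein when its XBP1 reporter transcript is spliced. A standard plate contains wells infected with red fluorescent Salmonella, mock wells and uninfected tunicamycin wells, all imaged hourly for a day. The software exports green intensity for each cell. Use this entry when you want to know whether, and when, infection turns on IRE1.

Record dark infected cells as "IRE1 undetermined" until you have protein data. The reporter needs the ligase RTCB, which infection can deplete even as IRE1 signals through JNK.

1. Lyse companion wells with phosphatase inhibitors at 1, 4, 8 and 22 hours. Keep the earliest sample, because phosphorylation may fade later.
2. Blot phospho-Ser724 and total IRE1, then divide phospho/total in infected wells by phospho/total in matching mocks. This is the deciding measurement, because it needs no RNA ligation.
3. Probe RTCB and phospho/total JNK. Include independent IRE1 siRNAs, since the phospho-IRE1 band needs verifying and JNK has other activators.
4. If blots and images disagree, add tunicamycin to infected wells. The usual control shows only that uninfected cells can turn green.
5. Call IRE1 active when phosphorylation reproducibly exceeds mock by more than replicate variation. Log fluorescence separately, because phosphorylation does not demonstrate RNA cleavage. If both are flat with working controls, log no detectable activation.

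Experience elsewhere is inconsistent, so check for this disagreement in each line you use.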